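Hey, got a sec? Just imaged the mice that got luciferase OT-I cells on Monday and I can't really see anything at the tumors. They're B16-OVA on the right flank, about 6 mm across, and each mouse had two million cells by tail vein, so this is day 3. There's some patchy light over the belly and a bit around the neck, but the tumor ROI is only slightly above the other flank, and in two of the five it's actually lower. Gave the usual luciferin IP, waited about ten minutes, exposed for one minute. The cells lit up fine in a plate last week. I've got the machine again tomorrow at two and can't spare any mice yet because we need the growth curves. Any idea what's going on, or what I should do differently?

Most likely you're just early. On day 3, OT-I cells are often still in the spleen and lymph nodes, which fits the belly and neck signal. Tumor accumulation usually becomes clearer around days 5 to 7. B16 melanin also absorbs light, so a tumor can read below the opposite flank.

Tomorrow, shave both flanks, put the mice tumor side up, and cover the bright areas with black paper. Give 150 mg/kg luciferin and take three to five minute exposures at f/1 with large binning, from 10 to 25 minutes after injection. Give the right inguinal node its own ROI, since it may light up first.

Book days 6 and 8 too. If the signal is fading everywhere, check OT-I persistence in a small tail bleed by congenic marker or tetramer.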